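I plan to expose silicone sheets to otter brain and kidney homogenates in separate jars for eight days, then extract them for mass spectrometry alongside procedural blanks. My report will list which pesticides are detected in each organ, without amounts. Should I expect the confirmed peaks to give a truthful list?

Best answer: You are attributing everything extracted to the sheet, and totals like that overstate their source when other material comes along. Silicone absorbs lipid, together with its contaminants. In marine mammals, sparse data suggest gains near 0.3% in brain and 0.6% in the leaner kidney, so concentration comparisons need each sheet corrected by its own gain.

That may well happen with otters, but it can only mislead you about amounts, and you are reporting none. Any pesticide riding in on lipid came from the organ in that jar, so the detection is still true. Extract as planned, confirm identities, and list the compounds that clearly exceed your blanks.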